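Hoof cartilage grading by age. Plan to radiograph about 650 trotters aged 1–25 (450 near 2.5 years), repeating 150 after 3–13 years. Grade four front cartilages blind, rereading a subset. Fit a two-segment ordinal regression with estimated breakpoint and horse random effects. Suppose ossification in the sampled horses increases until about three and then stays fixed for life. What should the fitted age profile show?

Most of the horses are close to 2.5 years old, just below the expected bend, so that large group fixes the grade at one age but says little about either slope. This would matter if there were few observations elsewhere. Here, about 200 other horses cover ages 1–25, and 150 repeat examinations add direct evidence on change within individuals. A repeat of a horse first seen at 2.5 years may show a small final increase, which the model can assign to the months before the breakpoint. The uneven ages mainly limit how precisely the early slope and the bend are estimated, and should not create a trend in adults.

The fitted profile should therefore show the probability of higher grades rising up to a breakpoint near three years, followed by a plateau with a second slope close to zero. Horses will level off at different grades, which the random effects accommodate. Those first examined after three should keep their grades, apart from occasional reading differences in either direction.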